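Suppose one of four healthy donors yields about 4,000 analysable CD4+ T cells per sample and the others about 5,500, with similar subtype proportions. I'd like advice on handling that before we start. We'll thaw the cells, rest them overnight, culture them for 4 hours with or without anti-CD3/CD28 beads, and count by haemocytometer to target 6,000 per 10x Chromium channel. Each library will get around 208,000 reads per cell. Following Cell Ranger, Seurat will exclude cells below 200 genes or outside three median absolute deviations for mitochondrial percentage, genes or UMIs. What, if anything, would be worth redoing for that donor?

I start with what that cell number measures: droplets containing enough captured RNA to be called as cells and pass the filters. It depends on how many intact cells were loaded, how efficiently they were captured and how many were then excluded. This donor is about 27% below the others.

Could sequencing depth hide those cells? Resting T cells contain little RNA, so shallow sequencing could push some below the thresholds. But 208,000 reads per cell is roughly ten times the usual recommendation, and intact T cells should clear 200 genes comfortably even at a fraction of that depth. The deviation filters, applied per sample, also move with each library's distribution. More reads would mostly resequence molecules already seen, so I can't see them recovering 1,500 cells.

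Could the loss be selective? Poor thaw survival might remove fragile subsets, or activated cells might be lost with the beads. Bead losses would affect the stimulated sample, whereas this donor is lower in both. Losing a quarter of the cells mainly from particular subsets should also shift the proportions, and those are similar. If nothing biological distinguished this donor, ordinary counting error and variation in viability or capture could give just this pattern. A haemocytometer count of 100 cells already carries about 10% sampling error before any pipetting.

I would redo nothing for that donor. A subtype at 5% still gives about 200 cells rather than 275, and sampling error rises by only about 17%. I'd keep both samples, compare stimulated with unstimulated cells within each donor, and use proportions or normalised pseudobulk expression. I'd record viability at loading and look over the barcode rank plots and mitochondrial fractions, but a yield of 4,000 alone justifies neither another channel nor more sequencing.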